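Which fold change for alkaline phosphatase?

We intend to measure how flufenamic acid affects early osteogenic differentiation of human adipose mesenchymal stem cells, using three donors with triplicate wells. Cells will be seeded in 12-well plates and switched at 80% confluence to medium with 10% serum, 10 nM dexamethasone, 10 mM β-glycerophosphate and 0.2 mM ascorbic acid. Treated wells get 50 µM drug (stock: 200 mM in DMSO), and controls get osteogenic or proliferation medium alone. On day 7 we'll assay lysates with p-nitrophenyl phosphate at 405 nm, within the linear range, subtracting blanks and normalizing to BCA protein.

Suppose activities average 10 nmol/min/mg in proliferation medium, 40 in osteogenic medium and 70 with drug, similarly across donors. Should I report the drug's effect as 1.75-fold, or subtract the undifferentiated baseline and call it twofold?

Your readout follows the formation of yellow p-nitrophenolate, so it is worth asking whether anything besides extra enzyme could raise it. Flufenamic acid absorbs mainly in the ultraviolet, most of it leaves with the medium, and any residual colour would not produce a rate. An inactive drug should therefore leave you near 40.

The treated wells also receive DMSO, which your controls lack and which can influence osteogenic differentiation. However, 200 mM to 50 µM is a 4,000-fold dilution, leaving 0.025%. Solvent effects generally need several tenths of a percent or more, so this is very unlikely to explain a rise from 40 to 70. Matching the DMSO is easy, but I wouldn't expect it to change your result.

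Report 1.75-fold, or a 75% increase in specific alkaline phosphatase activity over osteogenic medium alone at day 7, calculating the ratio within each donor and showing all three conditions. The activity of 10 in proliferation medium is real cellular enzyme, so it shouldn't be treated as a blank. Subtracting it gives 60/30, which answers the narrower question of how much the induced increment grew. You can add that this increment doubled, provided you label it that way.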